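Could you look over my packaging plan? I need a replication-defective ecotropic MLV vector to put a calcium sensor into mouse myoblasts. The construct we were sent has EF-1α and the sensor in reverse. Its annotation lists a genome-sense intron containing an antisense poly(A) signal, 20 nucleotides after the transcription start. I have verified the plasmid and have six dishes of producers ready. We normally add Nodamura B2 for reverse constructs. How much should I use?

Reverse constructs lose titer when complementary transcripts pair, and your intron prevents this by cutting one short. Use no B2, since it has nothing to rescue and may reduce your yield.

That penalty is not widely tested. To measure it, split your dishes into three pairs, giving B2 at half the transfer plasmid amount or equal empty plasmid, and titer below 20% positive.

Should B2-free yields disappoint, check for competing splice sites around the packaging signal. Re-entry of spliced particles into human producers becomes a suspect if you switch to VSV-G.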